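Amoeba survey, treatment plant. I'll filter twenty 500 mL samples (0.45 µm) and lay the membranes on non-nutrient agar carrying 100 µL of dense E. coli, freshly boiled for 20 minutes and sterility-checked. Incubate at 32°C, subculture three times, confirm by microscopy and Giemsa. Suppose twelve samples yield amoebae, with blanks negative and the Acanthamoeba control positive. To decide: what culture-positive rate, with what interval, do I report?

The unit is the water sample, so the denominator is twenty. Subcultures only clean up and confirm the same isolates and add nothing to the count. Negative blanks argue against contamination during handling, and the positive control shows that the plates and incubation support growth.

Could boiled E. coli be poor enough food to cost me positives? It would have to stop amoebae from growing to visible numbers altogether, because I am scoring presence or absence, and somewhat slower growth gives the same score. Heat-killed E. coli is a standard food for Acanthamoeba and other common free-living amoebae. The suspension is dense, each subculture supplies a fresh lawn, and the control grows on it. There is no reason to adjust the count or change the food.

The observed proportion is 12/20 = 0.60. With only twenty samples, the Wilson interval behaves better than the simple normal approximation. I am treating the samples as independent collections.

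With z = 1.96, z² is 3.84, and the shared denominator is 1 + 3.84/20 = 1.192.

The centre is (0.60 + 3.84/40)/1.192 = 0.584.

The half-width is 1.96 × √(0.60 × 0.40/20 + 3.84/1600)/1.192 = 0.197.

That gives limits of 0.387 and 0.781. The width reflects the small survey, so whole percentages are precise enough. Microscopy and Giemsa support identification as free-living amoebae, which is the level at which I will describe them, and the methods will give the volume, food source and temperature.

I will report that 12 of 20 samples of 500 mL were culture-positive for free-living amoebae at 32°C, a rate of 60% (95% Wilson confidence interval 39 to 78%).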